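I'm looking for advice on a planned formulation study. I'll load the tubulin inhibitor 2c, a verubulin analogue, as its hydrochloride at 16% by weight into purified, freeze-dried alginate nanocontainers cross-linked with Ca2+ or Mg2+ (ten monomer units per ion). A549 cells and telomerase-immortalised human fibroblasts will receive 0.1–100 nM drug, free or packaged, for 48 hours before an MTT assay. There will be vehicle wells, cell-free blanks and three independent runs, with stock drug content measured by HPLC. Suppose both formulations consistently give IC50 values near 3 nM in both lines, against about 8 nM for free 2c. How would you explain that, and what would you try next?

Let's first ask whether the carrier could reduce survival itself. At 3 nM we have roughly 1 ng/mL of drug, so 16% loading brings about 5 ng/mL of alginate and 3 nM of cross-linking ion. Medium already contains calcium and magnesium at around millimolar levels, and cells tolerate vastly more alginate. Neither toxicity nor MTT interference is credible at these amounts.

Next we have the tubes, tips and diluent. Although 2c goes in as a hydrochloride, its lipophilic free base can stick to plastic during dilution, and alginate could protect it. Stock HPLC would miss that. We would need to lose about 60% of the free drug to explain the whole shift, which is conceivable through serial transfers in protein-free buffer but less likely in DMSO or serum-containing medium.

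The medium also acts on the containers. Sodium competes with both the protonated drug and the cross-linking ions, and magnesium binds alginate weakly. We may therefore get release well within 48 hours, so the IC50 values cannot establish uptake of intact particles.

We would read this as a roughly 2.7-fold gain in apparent potency, most likely because more 2c reaches the cells, with no gain in selectivity for A549 over fibroblasts. Telling better cellular delivery from reduced handling loss needs a test. Next we would compare packaged drug, free drug dosed directly from DMSO, and free drug plus empty containers, at matched DMSO, measuring medium and cellular 2c by LC-MS and release in complete medium. If the advantage persists at equal measured doses and requires loading, we can credit delivery by the containers.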